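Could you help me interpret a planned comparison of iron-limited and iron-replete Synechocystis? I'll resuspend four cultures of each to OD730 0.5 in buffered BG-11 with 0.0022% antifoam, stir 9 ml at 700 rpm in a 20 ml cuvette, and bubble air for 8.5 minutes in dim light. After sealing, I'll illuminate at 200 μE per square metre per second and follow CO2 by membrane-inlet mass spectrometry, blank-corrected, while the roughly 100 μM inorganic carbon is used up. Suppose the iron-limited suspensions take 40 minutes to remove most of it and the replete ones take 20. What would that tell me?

Let's put the numbers up first. Removing roughly 100 µM in 20 minutes is about 5 µM per minute, against 2.5 in 40 minutes. We then ask whether anything besides the cells' uptake could create that twofold gap.

Oxygen accumulates once we seal the cuvette, and it competes at Rubisco. But the small carbon supply limits production to roughly 100–130 µM, on top of about 240 µM from air, and less if a headspace shares it. Both suspensions experience about the same rise, and their carbon-concentrating mechanism suppresses oxygenation. We would need severe, selective inhibition at only one and a half times air saturation, which is unlikely.

Next, the method suits healthy, uniformly pigmented cells, and quietly assumes that equal OD730 means comparable material. Iron-limited cells typically have less chlorophyll and may be smaller, so they need not match in cell number or light absorption. Scattering remains a reasonable rough guide to biomass, and is unlikely to be wrong twofold. Pigment loss, however, could explain much of the gap, as a real part of iron limitation.

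We also rely on CO2 tracking total carbon. Buffering holds the ratio steady, and at these slow rates chemical equilibration should mainly affect the first minute and the final tail, without manufacturing a 20-minute difference.

So we would read this as iron-limited suspensions having about half the average net carbon uptake per unit OD730, at this light level and over this carbon range. That fits reduced photosynthetic capacity, but does not locate the limitation in light capture, electron transport, carbon transport or fixation. We should compare slopes over the same concentration interval, keep any headspace identical, and measure chlorophyll and cell counts before making claims per pigment or per cell.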